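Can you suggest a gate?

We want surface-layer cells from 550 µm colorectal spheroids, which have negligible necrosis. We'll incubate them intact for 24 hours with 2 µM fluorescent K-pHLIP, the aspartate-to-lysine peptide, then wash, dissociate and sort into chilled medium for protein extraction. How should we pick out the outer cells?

Staining of a dead center is the usual concern, but your necrosis is negligible.

A day-long incubation does raise another possibility: a label that gets trapped at depth can end up strongest there. Active pHLIP variant 3 gives a moderate rim, a trough at roughly 50-100 µm and a much brighter core, probably because it inserts under acidic conditions and stays. Its brightest cells would be the wrong ones for you.

That reversal requires acid-driven insertion, which your peptide's lysine substitutions prevent. It labels roughly the outer 50 µm and leaves the core unlabeled. Gate on live single cells, set the threshold with unstained spheroids, and collect the bright population as your surface layer.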